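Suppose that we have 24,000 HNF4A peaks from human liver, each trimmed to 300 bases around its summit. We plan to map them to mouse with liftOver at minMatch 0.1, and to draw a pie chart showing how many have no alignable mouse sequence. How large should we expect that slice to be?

The slice is defined by the failure of a single search. Any search that takes shortcuts overlooks some real matches, so its failures include both things that are absent and things that it missed.

Here the shortcuts are the anchoring and filtering rules that built liftOver's chains. The slice might approach a third of the peaks, and it will be too large, making human and mouse look less alike than they are. A low threshold cannot restore regions that the chains lack.

A peak should count as non-alignable only when an independently built alignment also fails. Query all 24,000 against Ensembl EPO on matching assemblies, accepting any peak with at least one base aligned to a mouse base. If liftOver places A peaks, EPO places B, and both place C, the slice is 1 − (A + B − C)/24,000. It may shrink by about half, but the evidence for that size is thin, so calculate your own.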